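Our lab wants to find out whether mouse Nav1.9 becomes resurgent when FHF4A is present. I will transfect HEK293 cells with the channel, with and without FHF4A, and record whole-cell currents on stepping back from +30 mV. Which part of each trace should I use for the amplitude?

Human Nav1.9 in these cells carries a slow, sustained current even without FHFs, so the overall maximum can mimic resurgence. Check for this in the mouse channel by repolarizing both groups for 1 s. If every trace settles at baseline and stays there, take the ordinary peak after the tail. If either group develops lasting current, measure the early hump that controls lack, from about 4 ms (a practical start that may clip it) until before the slow rise. Report the current after 990 ms separately, and do not subtract it.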